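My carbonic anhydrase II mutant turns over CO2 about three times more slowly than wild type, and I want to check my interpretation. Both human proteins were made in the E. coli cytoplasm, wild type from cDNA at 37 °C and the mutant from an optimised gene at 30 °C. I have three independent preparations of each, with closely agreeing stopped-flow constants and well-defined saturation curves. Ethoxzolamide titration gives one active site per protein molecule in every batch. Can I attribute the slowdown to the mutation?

Yes, report it as an effect of the mutation, using kcat = Vmax/[active sites] and the spread among your preparations. Differences in codons and growth temperature become a worry when an enzyme struggles to fold, because impaired molecules may be counted as working enzyme even after affinity purification. Such a comparison needs a shared gene background and temperature. Carbonic anhydrase II folds readily, however, and your titrations account for all the protein in both samples. There is no hidden inactive fraction to explain the gap, so you have no reason to reclone.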